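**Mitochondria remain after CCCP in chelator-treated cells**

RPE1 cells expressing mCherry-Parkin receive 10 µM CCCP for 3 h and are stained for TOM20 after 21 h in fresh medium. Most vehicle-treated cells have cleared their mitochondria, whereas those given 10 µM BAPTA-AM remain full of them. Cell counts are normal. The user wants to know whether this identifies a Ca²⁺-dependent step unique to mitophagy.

**Possible cause:** This routine concentration can suppress autophagy as a whole, leaving mitochondria undegraded along with other cargo. Normal cell counts do not rule that out.

**Diagnosis:** Prepare paired wells at 0, 2.5, 5 and 10 µM BAPTA-AM, both with and without CCCP, using your usual loading conditions. Add bafilomycin A1 (200 nM, about 2 h) to one well per pair. On an LC3 blot corrected for loading, subtract the partner's LC3-II from that of the bafilomycin well. This difference is the flux. If bafilomycin no longer raises LC3-II, the shared pathway has stalled, however strong the bands look.

**Remedy:** Rescore TOM20 at a concentration that keeps flux close to vehicle. Try 5 µM first in these cells, and expect weaker inhibition of clearance. The window is narrow and thinly documented, so inspect the size of any flux drop across replicates, even when it is nonsignificant.

**If no dose separates the effects:** Report that chelation cannot establish a mitophagy-specific role, and turn to genetic tests such as mitochondrial Ca²⁺ uniporter knockdown.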